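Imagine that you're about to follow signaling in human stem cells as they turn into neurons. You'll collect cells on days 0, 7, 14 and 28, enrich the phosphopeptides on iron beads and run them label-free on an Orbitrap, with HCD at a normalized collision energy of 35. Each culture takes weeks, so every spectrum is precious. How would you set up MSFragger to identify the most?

Collisions this hard strip off much of the phosphate. You might be tempted to hedge, searching it both as a variable modification and as a labile mass offset. But commit to offsets alone and you can expect around 15% more phosphopeptide matches than that hybrid gives. So delete the variable phosphate, turn on labile mode, and allow 0, 79.96633, 159.93266 and 239.89899 Da on serine, threonine and tyrosine. Those sums tell you how many phosphates a peptide carries. To learn where they sit, run a separate localization step before you compare the days.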